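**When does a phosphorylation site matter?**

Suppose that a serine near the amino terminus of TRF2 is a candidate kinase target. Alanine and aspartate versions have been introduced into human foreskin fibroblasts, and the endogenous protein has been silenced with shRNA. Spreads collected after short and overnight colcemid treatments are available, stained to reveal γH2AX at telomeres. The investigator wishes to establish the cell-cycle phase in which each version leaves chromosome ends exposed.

A focus on a metaphase chromosome carries no record of when it formed. With normal shelterin, timing supplies the answer: arrest takes approximately four hours to expose telomeres, so earlier foci are attributed to interphase. Changing one TRF2 residue can apparently bring that exposure forward. Using the short arrest as a baseline may then turn a purely mitotic defect into an apparent interphase one. Interphase must be measured directly for each allele.

**Collect matched samples.** Grow control, shRNA plus vector, wild-type rescue and both mutant lines. Fix untreated cells, and make spreads after 2 h and 24 h of colcemid at 100 ng/mL. In each of three biological replicates, count damaged telomeres in 45 interphase nuclei, 15 metaphases at 2 h and 30 metaphases at 24 h.

**Validate the nuclear assay.** Silencing TRF2 must increase interphase foci, and wild-type rescue must suppress them, before a negative result can be trusted.

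**Calculate three differences.** For each assay and replicate, excess = mutant mean − wild-type rescue mean. Nuclei and spreads differ in detection and sister-telomere resolution, so one cannot serve as the other's baseline.

**Read the interphase result first.** If it shows an excess, inheritance may explain at least some of the 2 h foci. If it shows none but the 2 h spreads do, infer accelerated mitotic deprotection, and treat the rise from 2 h to 24 h as later accumulation only. If the excess emerges only at 24 h, prolonged arrest is still required and conventional subtraction is acceptable.

**Compare the lines.** Overexpressed wild-type TRF2 suppresses foci even during long arrest, so check whether a mutant merely permits the response seen in control cells. Opposite effects of alanine and aspartate support regulation by phosphorylation. Matching defects may simply mean that neither replacement is tolerated.

The case for a shortened delay rests on few ectopically expressed alleles, and unstaged nuclei can hide a short late-G2 defect. Where this matters, examine G2 cells and include arrests under 2 h.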